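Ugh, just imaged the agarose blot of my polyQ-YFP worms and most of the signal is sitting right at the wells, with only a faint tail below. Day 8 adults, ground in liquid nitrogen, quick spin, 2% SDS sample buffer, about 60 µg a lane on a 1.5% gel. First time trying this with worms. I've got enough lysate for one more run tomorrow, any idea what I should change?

My best bet is that the aggregates are still trapped in worm debris or bundled into inclusions too big to enter the gel. Day 8 polyQ worms have plenty of large inclusions, and grinding followed by a quick spin leaves cuticle fragments and DNA too. Overloading is the next suspect.

For tomorrow, I'd change the following:

- Thaw on ice with protease inhibitors and sonicate briefly, say three 5 second pulses at low power, cooling between them. This breaks up inclusions and shears DNA. A bath sonicator is safer for a tiny volume.
- Clear at about 1,000 g for 2 to 3 minutes and keep the pellet. A hard spin would remove the aggregates you want.
- Incubate in a final 2% SDS for 10 to 15 minutes at room temperature, without boiling.
- Load 20 to 30 µg on a 1.2% gel with 0.1% SDS in both gel and buffer, and run it cool at about 3 V/cm.

Since you only have one run, split the lysate into unsonicated, lightly sonicated and more heavily sonicated portions, all cleared and loaded alike. If the unsonicated lane improves, debris, loading or pore size was the problem. If signal only enters after sonication, the particles were too large. If the lysate is stringy, give it 15 minutes with Benzonase and magnesium before adding SDS. Young adults or a short polyQ strain would make a useful monomer reference if you have either handy.

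Hold back 10 to 20 µg for a filter trap in case everything stays in the wells. Run dilutions through 0.2 µm cellulose acetate, wash with 0.1% SDS and probe with anti-GFP. Very large SDS-resistant material may simply be the real state of the protein at day 8, and the trap measures it well.

Sonication shortens the polymers, so keep the settings identical for any samples whose smears you want to compare.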